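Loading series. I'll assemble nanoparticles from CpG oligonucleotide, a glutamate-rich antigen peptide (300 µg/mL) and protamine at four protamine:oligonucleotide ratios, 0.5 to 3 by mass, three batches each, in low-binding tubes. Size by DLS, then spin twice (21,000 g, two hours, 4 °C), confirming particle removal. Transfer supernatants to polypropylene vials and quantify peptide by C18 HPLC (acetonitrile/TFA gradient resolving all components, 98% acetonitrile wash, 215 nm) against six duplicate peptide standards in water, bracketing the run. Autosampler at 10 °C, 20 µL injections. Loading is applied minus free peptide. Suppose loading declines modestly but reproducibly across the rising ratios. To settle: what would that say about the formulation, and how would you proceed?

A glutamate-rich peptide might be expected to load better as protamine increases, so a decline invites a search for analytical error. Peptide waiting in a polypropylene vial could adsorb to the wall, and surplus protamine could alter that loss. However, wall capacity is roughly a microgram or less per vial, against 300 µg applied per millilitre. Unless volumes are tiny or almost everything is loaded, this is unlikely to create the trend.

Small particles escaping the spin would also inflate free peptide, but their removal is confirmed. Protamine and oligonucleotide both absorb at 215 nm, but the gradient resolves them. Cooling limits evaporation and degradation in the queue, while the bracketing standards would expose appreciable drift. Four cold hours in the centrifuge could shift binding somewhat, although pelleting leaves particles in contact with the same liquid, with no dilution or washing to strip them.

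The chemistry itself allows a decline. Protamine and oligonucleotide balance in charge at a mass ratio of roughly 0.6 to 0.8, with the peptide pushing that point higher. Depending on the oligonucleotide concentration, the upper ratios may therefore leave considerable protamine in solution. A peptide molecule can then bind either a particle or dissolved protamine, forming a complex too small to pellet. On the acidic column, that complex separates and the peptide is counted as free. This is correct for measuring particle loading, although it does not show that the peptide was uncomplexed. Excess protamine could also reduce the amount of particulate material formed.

That explanation has an analytical consequence, however. If dissolved protamine rises along the series, each ratio reaches the column in a different mixture, and the water standards contain no protamine at all. Would the same amount of peptide give the same peak in each? Resolution shows only that peaks do not overlap, and says nothing about how much peptide stays behind. In TFA the glutamates lose their charge, so some peptide could linger in the system and elute with a later injection. A 98% acetonitrile wash need not dissolve it. If protamine helps it through, by associating with it or occupying retaining sites, recovery would be poorest in the standards and low-ratio supernatants. Higher ratios would show more free peptide even at constant loading, and replicates would faithfully repeat the error.

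The decline therefore cannot yet guide the choice of ratio. I would remeasure after adding the same protamine spike to all standards and separated supernatants, trying about 75 µg/mL and making sure they stay clear. I would also run a protamine-only blank after the top standard, increasing the spike if peptide appears in it. Only a decline that persists under those conditions should be attributed to the formulation.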